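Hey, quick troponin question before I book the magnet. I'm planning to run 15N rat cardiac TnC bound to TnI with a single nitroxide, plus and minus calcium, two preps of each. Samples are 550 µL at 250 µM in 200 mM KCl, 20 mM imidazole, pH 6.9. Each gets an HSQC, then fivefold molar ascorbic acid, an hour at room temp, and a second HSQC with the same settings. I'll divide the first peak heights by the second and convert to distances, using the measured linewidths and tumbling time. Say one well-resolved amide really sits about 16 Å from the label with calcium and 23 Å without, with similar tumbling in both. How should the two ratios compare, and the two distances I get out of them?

The nitroxide adds a proton relaxation rate, Γ, that falls with the sixth power of distance. Moving from 16 to 23 Å therefore cuts it by (23/16)^6, or almost ninefold. Your height ratio is approximately R2 × exp(−Γt)/(R2 + Γ), where R2 is the diamagnetic rate and t is the total transfer time.

For illustration, take a 15 ns tumbling time, an R2 of 40 per second and 10 ms of transfer. Then Γ is roughly 44 per second with calcium and 5 per second without, giving ratios near 0.31 and 0.85. Your measured values will shift those numbers but keep their order.

I did wonder whether an hour with 1.25 mM ascorbate will finish the reduction, since five-membered nitroxides react fairly slowly. Any surviving radical weakens the reference peak, raising the ratio and lengthening the distance. Suppose as much as a fifth survives, averaged over the second spectrum. The reference peaks would then have about 86% and 97% of their full heights, and the ratios would become roughly 0.36 and 0.87. Those convert to about 16.4 and 23.7 Å. Both errors go the same way and are under an ångström, less than the uncertainty from the flexible label itself. Most of the label would have to survive in the calcium samples to blur a 7 Å difference, which is unlikely with fivefold reductant, so I'd book the time as planned.

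Expect a clearly lower ratio with calcium, roughly 0.3 against 0.85 without it. You should recover distances of about 16 and 23 Å, each good to a few ångströms, with the longer one less precise because its ratio is nearer to one. The amide will read as about 7 Å closer to the label with calcium bound.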